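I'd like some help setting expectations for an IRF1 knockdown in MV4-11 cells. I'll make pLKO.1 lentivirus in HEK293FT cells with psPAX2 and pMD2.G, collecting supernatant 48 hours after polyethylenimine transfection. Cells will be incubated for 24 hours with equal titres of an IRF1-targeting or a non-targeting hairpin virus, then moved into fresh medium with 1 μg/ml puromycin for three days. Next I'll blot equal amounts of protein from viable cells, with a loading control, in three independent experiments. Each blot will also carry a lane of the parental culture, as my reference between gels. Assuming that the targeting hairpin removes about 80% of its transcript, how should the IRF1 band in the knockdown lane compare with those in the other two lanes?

The first consideration is whether protein has time to follow transcript. IRF1 has a half-life of roughly 30 to 60 minutes. Even allowing two days for integration and hairpin expression, dozens of half-lives remain before harvest, so old protein will not mask the knockdown.

Selection is slower. Puromycin at 1 μg/ml usually kills sensitive leukaemia cells within two to three days, which fits the schedule. If untransduced cells still made up 10% of the viable harvest, the signal would rise only from 20% to about 28% of control.

The parental lane differs because those cells meet neither virus nor puromycin. IRF1 is inducible, and myeloid cells can respond to vector nucleic acids or plasmid carried over in the supernatant. Both transduced cultures could therefore start from a raised baseline. With one fifth of the transcript remaining, however, induction would have to reach about fivefold at harvest to bring the knockdown level with the parental band. Such a rise is conceivable shortly after exposure, but the inoculum is removed three days before lysis, and both transcript and protein decay quickly. A smaller residual rise is more likely, and even twofold would leave the knockdown at about 40% of parental.

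The knockdown band should therefore be clearly the faintest, at roughly 20 to 30% of the non-targeting band and also below the parental band. The non-targeting lane should resemble the parental lane or be somewhat stronger. Knockdown should be calculated against the non-targeting lane, with the parental lane serving to link gels as planned.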